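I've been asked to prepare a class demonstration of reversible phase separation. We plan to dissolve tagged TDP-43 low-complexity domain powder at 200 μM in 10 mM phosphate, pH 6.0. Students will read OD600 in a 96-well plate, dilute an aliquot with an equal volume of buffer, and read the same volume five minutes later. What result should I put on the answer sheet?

The exercise assumes that signal follows amount, and it starts with a great deal of something sticky. Materials that cling to themselves can give a response that climbs and then drops, sometimes because they get tied up in unproductive clusters. I remember that a greasy antibacterial peptide can clear bacteria around an agar well at low doses and fail at high ones, though nobody knows why.

If turbidity behaves like that clear zone, my students could be starting beyond the peak and diluting back toward it. An answer sheet promising a fall would have them blaming their pipetting. They might also take the weak first reading to mean that the protein is barely above saturation.

The analogy can't locate the peak, but this domain's behaviour in this buffer is known, if thinly documented. High concentrations stall as tiny, nonfusing droplets, possibly because helix contacts become too strong. So I'll write that going from 200 to 100 μM should give more and larger droplets within minutes, and perhaps twice the turbidity. I'll rehearse it with our batch, checking pH before and after. To show fusion, I'll add a separate sample at about 40 μM, since droplets at 100 μM only stick.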